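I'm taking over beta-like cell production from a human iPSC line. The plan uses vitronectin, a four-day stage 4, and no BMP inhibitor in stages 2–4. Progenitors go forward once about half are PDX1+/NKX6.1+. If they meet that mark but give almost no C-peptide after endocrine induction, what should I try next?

My checkpoint shows that something has formed, without testing whether it works. Such signs persist through deeper failures, just as nerve branches in poorly flying mutant flies stay long while their synapses decay. Double-positivity is my branch length. It could overstate usable progenitors and send me adjusting the induction when the trouble began earlier.

Without BMP inhibition, those same cells can harbour an intestinal program, possibly from posterior patterning. I'll therefore measure CDX2 inside the PDX1+/NKX6.1+ population. If it's common, I'll add Noggin at 50 ng/mL from stage 2 through stage 4. LDN193189 confined to stage 2 is tempting, but it reduces CDX2 and leaves differentiation no better. I'll induce old and new conditions side by side, and keep the change only if C-peptide+/NKX6.1+ yield rises.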